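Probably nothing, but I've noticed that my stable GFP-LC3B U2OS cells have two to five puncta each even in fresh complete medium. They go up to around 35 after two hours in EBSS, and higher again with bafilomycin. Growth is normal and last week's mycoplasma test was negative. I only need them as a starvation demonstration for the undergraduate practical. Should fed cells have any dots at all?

Yes, fed cells should have a few dots, and two to five is entirely normal for GFP-LC3B U2OS. Cells run basal autophagy even in complete medium, so some autophagosomes are always present. The rise to about 35 in EBSS shows good induction, and the further rise with bafilomycin shows that those autophagosomes are normally being delivered to acidic lysosomes. Your line is behaving as it should and needs no troubleshooting.

For the practical, I'd keep your current conditions and set it up as follows:

- Seed on coverslips to reach 50 to 70 percent confluence on the day, since flat, separate cells are easiest to count.
- Give the controls fresh complete medium about two hours beforehand, because spent medium raises the baseline.
- Rinse the starvation wells two or three times with warm EBSS before the two-hour incubation, as leftover amino acids blunt the response. Keep them in the CO2 incubator, since EBSS is bicarbonate buffered.
- If you want to teach flux, include fed and starved wells with 100 nM bafilomycin for the same two hours, with matching DMSO in the others.
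- Fix in 4 percent paraformaldehyde for 10 to 15 minutes at room temperature, wash and mount with DAPI. Skip detergent, which you don't need for GFP and which can create artificial dots.

Have the students count 20 to 30 cells per condition on coded slides and pool their results. Show them an example of what counts as a dot first, and tell them to expect a few in fed cells. They should skip rounded or exceptionally bright cells, which are hard to score and may contain aggregates. If time is short, scoring the percentage of cells with more than ten puncta will separate your conditions nicely.

You can make the slides a week ahead and keep them dark at 4 °C. Save some good images too, in case a group bleaches its sample.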